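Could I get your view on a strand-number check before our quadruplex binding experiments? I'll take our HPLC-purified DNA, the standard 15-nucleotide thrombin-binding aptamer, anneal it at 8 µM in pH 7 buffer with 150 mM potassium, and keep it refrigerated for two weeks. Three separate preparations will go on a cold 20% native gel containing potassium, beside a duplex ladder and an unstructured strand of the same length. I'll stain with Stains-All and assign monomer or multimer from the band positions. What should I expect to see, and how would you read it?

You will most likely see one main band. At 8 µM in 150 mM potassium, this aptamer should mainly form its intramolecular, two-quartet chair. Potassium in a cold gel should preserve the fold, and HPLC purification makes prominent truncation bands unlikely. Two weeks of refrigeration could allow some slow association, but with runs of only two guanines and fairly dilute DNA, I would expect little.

Native mobility depends on shape as well as strand number, so is there enough doubt about this molecule's shape to confuse the assignment? For an unfamiliar sequence with several possible folds, there could be. Here you have the standard, unmodified thrombin-binding aptamer, whose compact monomeric chair is well established, under conditions that favour that fold. It should pass through a 20% gel more readily than an unstructured strand of the same length, while an assembly of two or more strands should be slower than the monomer. The duplex ladder has a different shape and charge, so it serves only as a positional guide.

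Run the gel as planned. Expect one main band ahead of the unstructured strand in all three preparations, and read it as folded monomer. A faint slower band could be unfolded or associated material, and its position alone would not give a strand count. If the fast band dominates, go on to your binding experiments.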